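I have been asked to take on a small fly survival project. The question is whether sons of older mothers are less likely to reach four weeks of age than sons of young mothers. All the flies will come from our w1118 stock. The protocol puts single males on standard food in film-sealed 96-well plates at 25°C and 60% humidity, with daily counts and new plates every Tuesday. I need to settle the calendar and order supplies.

Each data point will be the day I find a male dead in his well, so it reflects both the fly and how I have kept him. For Oregon-R or Canton-S males, the keeping would worry me. They survive four weeks less well with weekly plate changes than with changes every 2–3 days, and including either strain would put my whole experiment on the faster schedule.

Both of my groups are w1118, though. That strain reaches lifespans consistent with published values on weekly changes, and I am introducing no special food, seal or chamber setting. Tripling the transfers would add a lot of work to address a problem seen in other strains.

I will spread both groups across the plates, keep each male in the same well position at every transfer, and count deaths daily. Escapees will be censored when lost and survivors on day 28, and then I will compare the survival curves. I am ordering four sets of plates and keeping the Tuesday changes.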